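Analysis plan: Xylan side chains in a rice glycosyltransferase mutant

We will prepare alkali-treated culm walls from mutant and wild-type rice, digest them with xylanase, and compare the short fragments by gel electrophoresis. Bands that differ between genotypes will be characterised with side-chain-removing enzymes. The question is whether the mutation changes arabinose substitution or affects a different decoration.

Separate aliquots will receive GH62 arabinofuranosidase, GH51 arabinofuranosidase (each 2 μM, 24 h, 21 °C) or buffer. GH62 alone could make ordinary arabinose look like another decoration. At least one such enzyme leaves single arabinoses beside another arabinose or, in one known arrangement, methylglucuronic acid, while at least one GH51 removes them.

Because laboratories report differing outcomes, we will first digest known fragments with adjacent and isolated arabinoses. If GH62 spares only the adjacent pair and GH51 cleaves both fragments, rice bands shifted only by GH51 will go to tandem mass spectrometry as candidates for neighbouring side chains.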